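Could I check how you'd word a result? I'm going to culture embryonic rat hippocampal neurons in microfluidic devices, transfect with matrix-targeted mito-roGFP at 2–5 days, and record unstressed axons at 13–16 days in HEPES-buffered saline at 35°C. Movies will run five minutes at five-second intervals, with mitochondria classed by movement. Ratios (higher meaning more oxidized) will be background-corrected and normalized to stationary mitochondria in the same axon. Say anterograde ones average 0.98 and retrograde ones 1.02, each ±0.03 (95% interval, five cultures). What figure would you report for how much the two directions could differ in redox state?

A narrow interval is only informative if the sensor could have moved, so consider what it experiences. It has spent over a week in the matrix, exchanging with the local thiol pool, before a transfer into warm saline and five minutes of intermittent light. To hide a large difference, it would have to be almost completely reduced or oxidized in both groups. Full oxidation is implausible in healthy neurons. The reduced end is closer, but the alkaline matrix shifts roGFP's midpoint to more negative potentials, and it usually rests partly oxidized there. I would expect it to remain responsive, especially to oxidation. Adding DTT and then an oxidant after recording would show how much range you have.

The other question is whether a travelling mitochondrion still carries its own redox signature when you measure it. The transfer and illumination could shift all mitochondria together, but brief, gentle imaging at 35°C is unlikely to erase a sustained difference, and normalizing within each axon removes much of any shared shift. The sensor takes minutes to respond, so it will smooth over brief fluctuations, but it has had ample time to register a persistent state.

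The estimated difference is 0.04. Treating the two intervals as independent gives an uncertainty of about ±0.042, so the difference runs from roughly zero to 0.08. Since both directions come from the same cultures, calculate the final interval from the five paired differences, which may narrow it.

I would report an upper limit of about 8%, worded as follows: "The mito-roGFP ratio was higher in retrograde than in anterograde mitochondria by 4% of the stationary value (approximate 95% interval, 0 to 8%)." Keep that figure in ratio units, because converting it to percent oxidation or millivolts requires the calibration.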